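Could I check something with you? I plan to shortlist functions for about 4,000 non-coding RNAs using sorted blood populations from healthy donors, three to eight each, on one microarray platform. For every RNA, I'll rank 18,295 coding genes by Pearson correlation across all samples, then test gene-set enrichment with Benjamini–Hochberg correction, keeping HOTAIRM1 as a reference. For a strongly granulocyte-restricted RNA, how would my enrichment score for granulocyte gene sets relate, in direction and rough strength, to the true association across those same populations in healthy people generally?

I start with what drives the correlation. A strongly granulocyte-restricted RNA is high in granulocyte samples and near background elsewhere. Coding genes with the same pattern will top the Pearson ranking, and granulocyte gene sets are full of them.

Could having only three to eight donors per population distort that? Unequal numbers weight the populations differently, and a few high samples have considerable leverage. However, donor variation or array noise would have to rival the lineage difference to scramble the ranking, which is unlikely for a strongly restricted RNA.

I also consider that genes within a set are correlated. This can make gene-permutation P values optimistic even after Benjamini–Hochberg correction, but it affects the claimed significance rather than the direction or raw size of the enrichment.

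So I expect a strongly positive score that agrees in direction and rough strength with the true association across those populations in healthy people. HOTAIRM1, being myeloid-associated, is a sensible reference. The score reflects shared lineage expression, which suits a shortlist, while showing that the RNA regulates those genes would take a perturbation experiment.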